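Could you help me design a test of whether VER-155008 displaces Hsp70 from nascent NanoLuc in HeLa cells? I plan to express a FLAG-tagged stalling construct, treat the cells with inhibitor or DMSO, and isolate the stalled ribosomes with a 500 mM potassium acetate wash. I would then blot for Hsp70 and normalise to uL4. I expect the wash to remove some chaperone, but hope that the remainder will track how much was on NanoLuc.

First find out whether the Hsp70 that survives your wash is on NanoLuc at all. Human ribosomes stalled on firefly luciferase emerge from high salt with little 40S and about 0.2 Hsp70 per 60S at any chain length. That Hsp70 crosslinks to eL24, well away from the tunnel exit, without detectable links to the chain. If your complexes behave similarly, either a drop or no change with the drug could merely describe a ribosomal pool.

1. Run the control blot before the drug experiment. Load short and long NanoLuc complexes, chain-free 60S given the identical wash, and intact 80S for reference. Probe for Hsp70, uL4 and a small-subunit protein such as eS6. If empty subunits carry about as much Hsp70 per uL4, your signal is likely to be background. Perhaps the wash uncovers a site, or perhaps Hsp70 is there beforehand, but neither would make it a readout of NanoLuc binding.

2. As a practical follow-up, check composition by mass spectrometry. Divide each iBAQ abundance value by the mean for 60S proteins, confirm that NanoLuc is close to one, and assess the 40S proteins on their own.

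3. Purify several lengths identically, from an unfolded fragment to full NanoLuc on a linker long enough to let it fold. Compare their Hsp70 occupancies. Should the 40S be missing, use eIF6, a binder of free 60S, to show what a chain-independent profile looks like.

4. Incubate 0.4 μM complexes with 1 mM DSBU at 25 °C for one hour in 20 mM HEPES pH 7.5, 100 mM KCl, 5 mM magnesium acetate and 1 mM DTT. Include NanoLuc, every ribosomal protein and all co-purifying factors in the crosslink search, and place both ends of each link. Look for NanoLuc links to a neighbour such as uL29 before making anything of missing links to Hsp70.

If you find length-dependent occupancy and direct contacts, run the inhibitor comparison with chain-free controls in both arms. If you find a flat level and only ribosomal contacts, report likely background and test displacement in cells with a different assay.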